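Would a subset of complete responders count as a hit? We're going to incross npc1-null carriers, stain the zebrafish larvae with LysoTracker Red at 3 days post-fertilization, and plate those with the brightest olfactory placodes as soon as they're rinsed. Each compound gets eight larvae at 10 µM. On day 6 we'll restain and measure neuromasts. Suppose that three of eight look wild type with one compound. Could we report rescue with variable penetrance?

Best answer: Look at how animals get into this experiment. Admission rests on a signal that all candidates carry at first, and success is defined as resembling the ones you meant to exclude. If the classes only diverge as that signal decays, early selection lets in normal individuals, and each is a ready-made success.

In your cross, siblings outnumber mutants three to one and are almost as bright when freshly stained. Any that you plate will have normal neuromasts on day 6 even if the compound does nothing. Three of eight could easily be three siblings, and with groups so small, a clean vehicle well wouldn't exclude that. You couldn't claim rescue without their genotypes.

The dependable sign of an npc1 mutant on day 3 is that its placodes are slow to fade, probably because there is more lysosomal space to hold the dye. Stain for an hour at 1 µM, rinse three times, and put the dishes in a dark 28.5°C incubator for two hours in dye-free egg water. When wild-type controls have gone dim, plate only the larvae that are still strongly fluorescent. Expect nearly all of those to be homozygous, but the evidence on purity is limited, so genotype every apparent responder before reporting it.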